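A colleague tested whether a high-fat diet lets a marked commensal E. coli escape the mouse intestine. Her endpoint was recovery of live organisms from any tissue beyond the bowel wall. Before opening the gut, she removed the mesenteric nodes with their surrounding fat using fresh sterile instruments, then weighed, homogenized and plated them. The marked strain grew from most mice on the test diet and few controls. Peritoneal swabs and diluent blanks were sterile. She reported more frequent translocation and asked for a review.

Her method fits her claim. The usual concern with a node homogenate is that it mixes organisms from the lymphoid interior with those sitting on the capsule or in nearby lymphatics. When someone claims delivery to B-cell or T-cell zones, that mixing matters, and culture must be paired with compartment counts across complete stained sections.

Her endpoint, however, is any tissue beyond the bowel wall. A living bacterium in a mesenteric vessel or on a capsule meets that definition just as fully as one deep in the node. Finding out which place it occupied would not change how the mouse was scored, so there is no reason to spend more animals on sectioning. The clean swabs and blanks also argue against spillage or contamination during handling.

She should proceed with the routine analysis, treating each mouse as one observation. She can compare the proportions of positive animals with Fisher's exact test, provided shared cages do not drive the pattern, and give colonies per gram with the detection limit. Culture is sufficient here.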